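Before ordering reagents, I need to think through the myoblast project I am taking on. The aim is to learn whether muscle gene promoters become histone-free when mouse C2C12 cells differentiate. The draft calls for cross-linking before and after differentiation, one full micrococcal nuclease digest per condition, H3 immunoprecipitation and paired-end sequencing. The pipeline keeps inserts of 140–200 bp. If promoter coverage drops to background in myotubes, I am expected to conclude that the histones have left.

I must add a very light digest to each condition and inspect its H3-bound fragments under 140 bp on their own. In cross-linked fly S2 cells and budding yeast, these reveal histone-associated DNA at many promoters that otherwise appear bare. Mammalian chromatin gives similar short fragments, but their link to histones is not established. If that link holds in myotubes, the draft could mistake a change in protection for histone removal.

My two enzyme doses will differ at least tenfold, and my libraries must retain small inserts. After checking that 140 bp lies just below the nucleosome peak, I will express the short and 140–200 bp classes as counts per million of their respective totals. Then I will plot both around transcription starts, since pooling would bury a short peak.

Depth will be expensive. Fragment count × 170 / mappable genome size should comfortably exceed 240 overall and 1.3 for light-digest short fragments.

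I will report any short peak within a trough as histone-associated DNA, and use the original analysis if ample data show none.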